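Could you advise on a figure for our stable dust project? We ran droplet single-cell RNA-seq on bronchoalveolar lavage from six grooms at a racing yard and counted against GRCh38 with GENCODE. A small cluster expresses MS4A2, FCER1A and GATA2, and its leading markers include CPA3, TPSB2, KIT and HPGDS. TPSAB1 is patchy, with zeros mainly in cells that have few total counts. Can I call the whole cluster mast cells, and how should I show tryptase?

Yes, you can call them mast cells, and ordinary dropout is a reasonable reading of those zeros.

A missing marker needs more investigation when a species is imperfectly annotated, because its counts may sit under another gene's name. Horse tryptase, for instance, appears to be listed as RET in an EquCab3.0 annotation. Your samples are human and were counted against GENCODE, where both tryptase genes are curated and correctly named. You can take the symbols at face value without checking their proteins.

Make a dot plot of TPSAB1 and TPSB2 alongside CPA3, KIT, MS4A2 and FCER1A across all clusters. Add `FeaturePlot(obj, features = c("TPSAB1", "TPSB2"))` to show where expression falls. Keep cells with zero TPSAB1 if they pass your usual quality and doublet filters, since their identity rests on the whole panel.

The two genes are very similar, so reads matching both may be discarded during counting. Avoid interpreting their relative levels, and describe them together as tryptase in the legend.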